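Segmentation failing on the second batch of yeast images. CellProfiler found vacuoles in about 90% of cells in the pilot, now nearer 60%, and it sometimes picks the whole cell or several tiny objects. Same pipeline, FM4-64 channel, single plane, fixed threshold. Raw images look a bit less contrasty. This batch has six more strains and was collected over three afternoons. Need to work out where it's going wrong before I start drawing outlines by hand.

The fixed threshold is the likeliest culprit. Higher background makes whole cells pass it, while dim rings break into tiny objects.

First split the failure rate by afternoon and strain, then compare about ten failed raw images with the pilot at identical display settings.

1. If failures follow the afternoon but rings are sharp, suspect intensity drift. Subtract background and try Otsu thresholding within each cell, or adaptive Otsu with a window about one cell wide. Smooth by 1 to 2 pixels, fill holes, and turn off intensity declumping, which splits rings.
2. If rings are blurred or cell edges are bright, suspect focus or an incomplete chase. Check acquisition order and exposure metadata. Check culture age too, since cells nearing stationary phase deliver dye slowly and can need about a 3 hour chase, possibly longer in some mutants. Shrinking the cell masks by a few pixels removes edge signal, but badly focused or incompletely labelled fields need excluding or repeating.
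3. If failures follow the strain and the chase was complete, the tiny objects may be real fragmented vacuoles. Score these as a category rather than tuning them away. A wild type imaged on the same afternoon is your best comparison.

Test the revised pipeline on about 100 hand-scored cells spanning strains and days, then rerun everything, including the pilot. If it still struggles, train an ilastik pixel classifier and feed its probability maps into CellProfiler. Avoid analysing only the successful 60%, since that selects for normal vacuoles.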